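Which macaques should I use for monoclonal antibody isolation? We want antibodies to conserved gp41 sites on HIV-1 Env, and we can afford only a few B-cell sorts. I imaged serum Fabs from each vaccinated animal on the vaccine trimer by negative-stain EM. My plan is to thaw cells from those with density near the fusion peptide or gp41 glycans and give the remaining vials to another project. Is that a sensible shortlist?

Most people would pick straight from those maps, but you could give away useful donors. Antibodies to conserved gp41 sites can go unseen on the vaccine trimer yet appear on another strain's. Before allocating cells, divide every macaque's Fabs between two tubes, one with the vaccine trimer and one with a stable, related trimer the animals have never encountered. Image them separately under equal conditions, then shortlist from the combined epitopes, because either trimer can miss responses. How often this rescues a donor is poorly known, so compare your own two lists.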